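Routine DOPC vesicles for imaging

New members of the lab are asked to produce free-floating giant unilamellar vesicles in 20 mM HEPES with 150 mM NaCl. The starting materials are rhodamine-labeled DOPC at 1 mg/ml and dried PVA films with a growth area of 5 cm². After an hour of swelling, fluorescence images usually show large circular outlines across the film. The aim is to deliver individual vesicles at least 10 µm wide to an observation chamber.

Calling those outlines a success would mistake attached hemispheres for finished vesicles. In this much salt they crowd together on the film, and tapping releases them as tight clusters.

1. Apply just 6.5 µl of lipid evenly (1.3 µg/cm²), because sparse vesicles can grow apart.
2. Vacuum dry for at least two hours to clear the solvent, then allow about an hour in 1 ml of buffer for growth.
3. Pass 200 µl gently in and out of a pipette held just over the film, so that flow lifts off individual vesicles. Reserve tapping for low-salt preparations. Avoid sonication, which leaves vesicles smaller, with tubules and debris.
4. Coat the observation chamber with 3 mg/ml beta-casein for five minutes to prevent rupture, and add the sample through a cut tip.
5. Assess the batch only now, because good growth does not guarantee good release. Expect solitary, defect-free rings of about 10–100 µm. The lipid amount has only qualitative support, so reduce it and guard against bumps if you see bunches.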